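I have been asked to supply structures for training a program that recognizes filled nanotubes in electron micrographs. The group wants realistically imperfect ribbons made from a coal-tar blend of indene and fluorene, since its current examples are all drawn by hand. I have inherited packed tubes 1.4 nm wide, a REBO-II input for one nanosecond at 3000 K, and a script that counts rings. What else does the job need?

I need the molecules to shed enough hydrogen to fuse, which the stock potential will hardly allow in a nanosecond. Deleting hydrogen is tempting, but uncapped edges curl and join, so I could end up labeling cages as ribbons. My script would miss that, since cages contain hexagons too.

I'll therefore alter just β in the C–H attraction, B·exp(−βr). Moving it from 1.4344 to 1.54 Å⁻¹ gives a bond of roughly 3.8 eV, within the useful 3.7–4.0 eV band. Detached hydrogen stays in the box so that it can return to the edges.

I can't assume that value suits this blend, so I'll try every hundredth from 1.50 to 1.57 with several packings. After minimizing, I'll count hexagons, average the guest atoms' distances from their best-fit plane, and divide carbon-bound hydrogens by guest carbons. I want plenty of rings, around 0.7 Å, and a ratio near 0.3. Leftover hydrogen-rich pieces mean β goes up, while bare, curled sheets mean it comes down. I'll label the results as plausible geometries, without claiming realistic defect frequencies.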